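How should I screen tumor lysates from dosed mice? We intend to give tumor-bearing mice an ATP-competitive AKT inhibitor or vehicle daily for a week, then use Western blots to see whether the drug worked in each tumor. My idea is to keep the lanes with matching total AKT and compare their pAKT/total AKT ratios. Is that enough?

Matching total AKT is customary, but it can discard responders: prolonged treatment with these inhibitors weakens that band in some cultured cells, which also inflates your ratio. Will tumors do likewise? My guess is that some models will, so check yours in a pilot against vehicle. Will pAKT rise? Probably, though it falls in some settings, so let the pilot establish its direction and your cutoffs.

Assess loading with actin. To start with, accept evenly loaded tumors with reduced pS6 and pGSK3β, whether total AKT is lower or unchanged.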